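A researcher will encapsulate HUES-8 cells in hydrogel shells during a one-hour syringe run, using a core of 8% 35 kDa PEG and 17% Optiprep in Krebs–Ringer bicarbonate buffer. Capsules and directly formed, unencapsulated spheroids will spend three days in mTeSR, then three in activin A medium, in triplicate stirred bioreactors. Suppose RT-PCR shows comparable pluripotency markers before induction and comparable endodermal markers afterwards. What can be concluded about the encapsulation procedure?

One thing to consider is that only the encapsulated cells spend an hour in PEG and Optiprep in a simple buffer, which could change gene expression independently of the shell. However, that exposure is part of the procedure you are evaluating, so directly formed spheroids are the right comparator. Had the groups differed, you would need an exposure-only arm to find the cause. For it to undermine a matching result, a lasting effect of the syringe would have to be cancelled by an opposite effect of the capsule, both before and after induction, which is unlikely. Both additives are fairly inert, 8% PEG of this size adds little osmolality, and three days in mTeSR gives a transient stress response ample time to fade.

The other consideration is that RT-PCR averages over surviving cells, so it could miss early losses or a small poorly differentiated fraction. That limits claims about yield and purity, but a major failure to maintain pluripotency or respond to activin A should show in these markers.

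You can reasonably conclude that the procedure as a whole, including the syringe hour, does not detectably impair pluripotency marker expression or early endodermal differentiation of HUES-8 cells under these stirred culture conditions. The result also indicates that enough nutrients and activin A cross the shell to support induction. Equal survival, the percentage of endodermal cells and later maturation would each need their own measurements.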